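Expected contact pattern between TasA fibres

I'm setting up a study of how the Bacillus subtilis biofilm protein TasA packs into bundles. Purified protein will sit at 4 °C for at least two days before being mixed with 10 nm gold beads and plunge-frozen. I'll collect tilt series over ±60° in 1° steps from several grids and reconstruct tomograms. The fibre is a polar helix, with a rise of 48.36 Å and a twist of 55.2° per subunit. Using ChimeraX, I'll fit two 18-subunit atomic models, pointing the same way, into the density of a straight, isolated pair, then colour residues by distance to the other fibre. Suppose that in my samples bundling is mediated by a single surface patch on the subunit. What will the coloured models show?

A twist of 55.2° gives about 6.5 subunits per turn, so a given surface patch faces the neighbouring fibre only once every 315 Å or so. An 18-subunit model is about 870 Å long and covers just under three turns.

The tomogram may not reveal polarity, so could fitting the pair as parallel create the pattern? Turning a helix end over end preserves its handedness and pitch, and the density fixes where the fibres approach each other. A wrong polarity could change the exact residues highlighted on the reversed model, so compare both fits before naming residues, but it would leave the recurring contacts and their spacing intact.

Each model should show two or three separate close-contact spots along the side facing its partner, one every six or seven subunits, roughly 32 nm apart. The same region of the subunit will be coloured each time, with slight variation or sharing between adjacent subunits because the number per turn is not an integer. Intervening subunits will score as more distant, with their patches pointing elsewhere.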